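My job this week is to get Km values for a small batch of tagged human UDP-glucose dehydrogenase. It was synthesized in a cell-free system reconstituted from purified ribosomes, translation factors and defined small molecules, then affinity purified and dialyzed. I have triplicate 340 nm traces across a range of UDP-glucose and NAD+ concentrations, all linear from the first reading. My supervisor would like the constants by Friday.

I should fit these data as they stand and keep the purification unchanged. The thing that would make me hesitate with this enzyme is expression in E. coli cells. There it picks up the metabolite UDP-4-keto-xylose, which stays bound through dialysis, produces a lag and inflates apparent Km values. Such preparations need an alkaline borate wash on the affinity column.

This batch, however, was made from purified components, with no cell extract and no UDP-sugar metabolism to supply that inhibitor. The immediately linear traces agree with that. Stripping would use up scarce protein with nothing to remove.

I will take each initial slope before 10% of the limiting substrate is consumed and subtract the blank. I will convert to rates using 6,220 M⁻¹ cm⁻¹ for NADH, remembering that each UDP-glucose yields two NADH. Then I will fit each saturation curve by nonlinear regression, allowing a Hill coefficient for NAD+ because mild negative cooperativity belongs to the enzyme itself. After checking the residuals, I can report the constants with confidence intervals.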